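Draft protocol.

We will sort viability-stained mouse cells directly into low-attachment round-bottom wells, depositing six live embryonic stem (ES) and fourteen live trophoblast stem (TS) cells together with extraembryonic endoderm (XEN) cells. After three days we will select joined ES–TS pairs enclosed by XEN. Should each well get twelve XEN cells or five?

Comments. Uneven loading is the familiar worry, but the sorter counts cells into each well.

More important, several users depend on one fixed resource, and multiplying some deprives the rest. A densely grown fungus barely responds to a bacterium's pigment inducer, possibly because each cell's share is too small. Here XEN and TS share the ES surface, so twelve could cost you the junction.

XEN outbinds TS on ES, and in microwells about ten XEN cells can shut TS out where five allow attachment. Reports vary between labs, and your format needs its own check.

1. Make five XEN cells the starting condition.
2. Compare three, eight and twelve, keeping ES and TS constant.
3. Stain all lineages on day 1, treating complete enclosure of ES as a warning.
4. On day 3, adopt a dose giving ES–TS contact with XEN around both.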